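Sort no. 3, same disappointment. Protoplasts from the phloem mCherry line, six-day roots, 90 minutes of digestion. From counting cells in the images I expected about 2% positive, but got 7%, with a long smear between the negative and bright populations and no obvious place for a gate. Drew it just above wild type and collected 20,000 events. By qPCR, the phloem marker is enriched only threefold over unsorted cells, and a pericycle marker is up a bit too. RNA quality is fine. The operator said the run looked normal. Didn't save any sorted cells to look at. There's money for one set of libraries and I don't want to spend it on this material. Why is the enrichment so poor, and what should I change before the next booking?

My best bet is that your gate is collecting dim cells that aren't phloem. A gate just above wild type accepts anything with a trace of mCherry, and the extra 5% probably comes from the smear.

If your mCherry is untargeted, it can move from the phloem into neighbouring cells, especially the pericycle, which fits your qPCR. Even ER or nuclear versions can yield some free protein, and weak promoter activity would look similar. Image intact roots beside wild type with the phloem deliberately saturated. A diffuse halo suggests movement, while correctly targeted signal in neighbours suggests expression. Either way, gate on the brightest 1% or so.

Next most likely is incomplete digestion, leaving phloem attached to pericycle. Chop the roots finely, try two hours, filter at 40 microns and gate singlets by pulse width.

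You may also be collecting fluorescent debris or losing fragile phloem cells, since even two correct cells in seven should give roughly fourteenfold enrichment. Exclude dead cells with DAPI, and use a 100 micron nozzle at about 20 psi in purity mode. Plot mCherry against a green channel to spot autofluorescence, using wild type digested alongside.

Before booking, ask the operator to replot the existing files with singlet gates, and inspect a fresh digest for single, bright protoplasts. Then make the next session a pilot. Sort bright, middle, dim and negative fractions, putting a few hundred of each into osmotic buffer for microscopy and a few thousand into lysis buffer for qPCR. Dim single cells carrying the pericycle marker implicate the gate, clumps implicate digestion, and fragments implicate damage. Include a second phloem marker, in case digestion alters the first, and mCherry itself, since red cells without its transcript suggest imported protein.

I'd pay for libraries once about 90% of sorted cells are bright singles and enrichment is well above tenfold. If no fraction gets there, sort nuclei from a line with a phloem-driven histone fusion.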